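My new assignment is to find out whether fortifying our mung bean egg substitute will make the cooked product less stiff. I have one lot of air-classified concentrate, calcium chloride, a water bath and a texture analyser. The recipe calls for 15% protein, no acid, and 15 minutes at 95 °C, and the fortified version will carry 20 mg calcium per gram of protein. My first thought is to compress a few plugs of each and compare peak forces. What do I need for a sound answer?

Peak force will tell me how hard the plugs are when badly squashed, where any void concentrates stress. Stiffness in a barely deformed gel is given by the storage modulus, G′. With air-classified pea, lentil and faba bean concentrates cooked this way, calcium chloride brings hardness down and leaves G′ with no clear change. I can't assume mung bean does the same, but I can't let force stand in for modulus either. Getting time on a rheometer is therefore my first priority.

I'll mix a single batch and divide it into replicate portions, half with calcium and half without, so that batch differences don't enter the comparison. All of them get the same heating and cooling.

I'll compress some gels from each group, keeping size, temperature and compression depth the same, and record the result as hardness.

On matching gels, I'll run a strain sweep to find the range where G′ doesn't depend on strain. Then I'll read G′ inside that range at 1 rad/s for both recipes.

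I'll also slice uncompressed plugs and photograph the faces at the same scale. If the fortified ones have bigger holes, I'll be tempted to blame air. That is possible, since calcium may set the mix weakly before cooking and hold bubbles in it. But calcium and the accompanying pH drop could instead build a porous, brittle network, and my measurements won't separate those explanations. Low hardness readings stay in the results.

Finally, I'll put the two measurements next to the photographs. If hardness falls while G′ holds or rises, I'll tell the team that the fortified product is softer under compression with no measured loss of small-strain stiffness. If G′ falls as well, I'll tell them it is both softer and less stiff.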